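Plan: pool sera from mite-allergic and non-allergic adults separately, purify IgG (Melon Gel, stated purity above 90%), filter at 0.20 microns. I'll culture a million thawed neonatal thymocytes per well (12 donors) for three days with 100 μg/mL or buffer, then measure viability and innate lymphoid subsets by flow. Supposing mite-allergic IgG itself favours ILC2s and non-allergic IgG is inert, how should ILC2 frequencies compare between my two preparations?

Let's follow what reaches the wells. Melon Gel retains other serum proteins while IgG flows through, so we should ask whether IgE comes along. Even allergic serum typically holds only around 1 μg/mL IgE against roughly 10 mg/mL IgG. With complete carryover, we would therefore add roughly 10 ng/mL. To shift ILC2s, that would need to activate the scarce IgE-receptor-bearing cells, and we supply no mite allergen to cross-link it. That is an unlikely driver.

Next come the buffer and filter. The purification buffer dilutes the medium, and filtration can lose some protein while passing endotoxin. However, both pools get the same handling, so we would need substantially unequal contamination to create or erase a difference, and nothing suggests that. We can measure IgG after filtering and match the added volumes.

Finally, thawed thymocytes die considerably over three days, which can enrich surviving subsets. That background loss is shared within each donor, and our viability measurement would reveal a large treatment difference.

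Under your supposition, we should see a higher ILC2 frequency with mite-allergic IgG than with non-allergic IgG, which should sit near the buffer control. The size of the increase cannot be predicted from these details.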